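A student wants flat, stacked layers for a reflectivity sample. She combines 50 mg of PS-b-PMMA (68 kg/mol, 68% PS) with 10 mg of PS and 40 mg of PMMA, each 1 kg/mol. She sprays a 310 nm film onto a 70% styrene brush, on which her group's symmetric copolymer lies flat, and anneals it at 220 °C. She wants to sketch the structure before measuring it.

Count the short homopolymer before trusting the brush: it makes up half this film.

Question 1: What should she sketch?

She should draw mostly vertical lamellae, since total PS is 44% and such heavy blending can reverse the neat copolymer's orientation.

Question 2: Why would they stand?

Short chains probably seek the substrate. Flat layers would exclude the plentiful PMMA homopolymer, whereas upright layers admit both additives.

Question 3: How can she check, given the limited evidence?

She should look for in-plane GISAXS peaks in a 1:2:3 position ratio without a ring, then image a cross section.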